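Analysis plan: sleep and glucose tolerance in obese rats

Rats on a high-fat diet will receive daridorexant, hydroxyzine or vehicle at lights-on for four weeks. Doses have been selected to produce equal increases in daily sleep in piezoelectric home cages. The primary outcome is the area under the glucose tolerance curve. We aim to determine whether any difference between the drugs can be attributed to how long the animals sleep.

The dose match will be verified before glucose results are interpreted. Piezo scoring can mistake sedated wakefulness for sleep, and this error may differ between drugs, so vehicle subtraction cannot be relied on to cancel it. Evidence on its size is limited and comes from mice, so we will measure it in our rats.

A subset will undergo simultaneous piezo and EEG/EMG recording under all three treatments, at study doses and timing, in balanced order with washout. Wake, NREM and REM will be tabulated hourly and summarized separately for light and dark phases.

For each treatment and phase, bias will equal piezo sleep minus EEG sleep. The true gain will equal the piezo gain minus (drug bias − vehicle bias).

The deciding comparison will be between the drugs on EEG total and NREM sleep. Both confidence intervals must fall within a prespecified margin that is small relative to the gain. Otherwise, doses will be adjusted using EEG. Only a confirmed match will support calling duration alone insufficient, and sleep depth may still differ.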